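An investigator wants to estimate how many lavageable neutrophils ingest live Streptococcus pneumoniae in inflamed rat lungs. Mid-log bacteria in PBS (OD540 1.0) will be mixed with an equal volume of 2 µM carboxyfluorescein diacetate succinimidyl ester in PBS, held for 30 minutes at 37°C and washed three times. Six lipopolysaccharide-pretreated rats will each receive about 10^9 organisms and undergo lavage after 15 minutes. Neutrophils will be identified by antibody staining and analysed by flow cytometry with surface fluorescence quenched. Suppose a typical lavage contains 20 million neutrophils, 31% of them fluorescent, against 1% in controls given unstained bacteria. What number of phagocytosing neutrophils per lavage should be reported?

Let's check what a fluorescent neutrophil represents before we multiply. Surface fluorescence is quenched, so we are counting cells with internalised label, and the antibody tells us that they are neutrophils.

Were the bacteria alive when they went in? The dye reacts with protein amines, and heavy labelling could harm them. However, mixing equal volumes gives us just 1 µM, a mild dose, and we start with mid-log organisms. Pneumococci can autolyse, but half an hour in PBS followed by prompt washing is unlikely to kill most of them, which is what we would need for this to become mainly an assay of dead bacteria. Plating before and after labelling would confirm the live dose, since fluorescence alone does not establish viability.

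Could we miss cells because fluorescein dims in acidic phagosomes? With only 15 minutes for uptake, and neutrophil phagosomes staying near neutral or alkaline early on, we should lose few that way. We also have roughly 50 bacteria per recovered neutrophil, so the inoculum is ample for the observed response.

Now we can do the arithmetic. We subtract the 1% background from 31%, leaving 30%, and multiply by 20 million neutrophils. We should report about 6 million phagocytosing neutrophils per lavage at 15 minutes. For the group result, we calculate this from each rat's own count and percentage, then summarise the six values.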